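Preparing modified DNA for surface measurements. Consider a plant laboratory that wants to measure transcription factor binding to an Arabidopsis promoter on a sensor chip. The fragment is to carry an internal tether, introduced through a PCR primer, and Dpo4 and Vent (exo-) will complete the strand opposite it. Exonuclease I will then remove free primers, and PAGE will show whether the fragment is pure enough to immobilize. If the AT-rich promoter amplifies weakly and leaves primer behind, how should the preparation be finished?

The bands on the final gel reflect everything that enzymes make or spare during preparation, including during the digest itself. When Exonuclease I is added directly to a Dpo4 and Vent (exo-) reaction containing leftover primers and dNTPs, primer dimers can form at 37 °C. Being duplexes, they escape a nuclease that attacks only single strands. The evidence is accumulated at the bench and lacks a controlled comparison, but the working rule is firm: remove the polymerases and nucleotides first unless PCR has left no detectable primer.

The weakly amplifying promoter therefore needs a silica column immediately after its 1 h bypass at 55 °C. Place the recovered DNA in an exonuclease-compatible buffer with magnesium, and treat it with 0.5 µl of heat-labile Exonuclease I per 100 µl for 4 min at 37 °C. Chill it on ice until the block reaches 80 °C, then heat for 1 min. Column-purify into 50 µl of 10 mM Tris-HCl, pH 8.0, examine it by native and denaturing PAGE, and use this material to coat the chip.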